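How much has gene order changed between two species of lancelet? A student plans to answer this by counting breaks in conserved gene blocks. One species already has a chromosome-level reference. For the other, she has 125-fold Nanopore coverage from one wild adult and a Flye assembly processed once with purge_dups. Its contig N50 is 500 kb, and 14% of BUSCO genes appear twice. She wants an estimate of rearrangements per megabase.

Reads from a diploid animal come from two haplotypes, each supplying about half the total depth D. Where the haplotypes are similar, the assembler merges them into one path at depth D. Where they diverge, it builds two paths at D/2 and often ends contigs at the forks. One cause therefore yields both extra gene copies and truncated gene blocks, and both distort a rearrangement count.

Deleting the redundant path, called a haplotig, leaves the contig ends where they were. Joining the pieces afterwards still relies on contigs built from the forked graph. However, a branch exists only because reads support it. Without those reads, the assembler can continue through the remaining allele. The procedure follows from this, provided D/2 is enough to assemble.

1. Record assembly size, N50, and BUSCO completeness and duplication.
2. Identify haplotigs with purge_dups.
3. Place the current reads with LAST and last-split on the full assembly, haplotigs included, so the alleles compete.
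4. Remove reads placed on haplotigs, keeping all others, even unaligned ones. Removing split reads when most aligned bases lie in haplotigs is sensible but untested.
5. Assemble the survivors from scratch with Flye.
6. Repeat until no haplotigs are found, saving every round. Resolved regions now also lie at D/2, so half depth alone no longer marks a haplotig, and cutoffs need resetting from each histogram.
7. Reject rounds that lose appreciable completeness, judged against the draft and relatives with identical settings. Take the best compromise between contiguity and duplication, which need not be the final round.
8. Map the original reads, expecting depth D outside hemizygous or very divergent regions, and polish.

Count rearrangements on this assembly, remembering that it mixes both haplotypes and that contig ends are not evolutionary breakpoints. The approach rests on a few tunicate genomes and has not been benchmarked against scaffolding, so check that it improves on the once-purged version.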